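How much does a signal prove by matching a prediction? In two-iron enzymes, an intense feature just below the X-ray absorption edge is often taken to establish an open core. Calculations give a lopsided closed core comparable intensity, so other evidence, such as the distance between the irons, must decide.

Likewise, one antibody to RUFY1 detects a band exactly where that protein's short form should run. Depleting RUFY1 in HeLa cells leaves the band standing, revealing a different protein. In each case, two candidates coincide on one scale and separate only under another kind of test.

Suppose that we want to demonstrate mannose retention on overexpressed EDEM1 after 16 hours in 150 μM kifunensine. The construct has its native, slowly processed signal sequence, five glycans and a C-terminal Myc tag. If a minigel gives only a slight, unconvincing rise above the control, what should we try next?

A longer gel is tempting, but it measures the same property, and forms of equal mobility stay together however far they run. Extra mannose, at 0.8–3.2 kDa, is the favoured candidate, like the open core or short RUFY1. An uncut signal sequence, at 2–4 kDa, is the overlooked alternative. A handsomer shift could simply make us more confident in an overstated glycan effect. Nor would depletion discriminate, since both forms come from one gene.

Instead, run denatured control and treated lysates with and without PNGase F, verifying complete removal of N-glycans. Expect a residual gap, which mannose cannot explain. Delayed signal cleavage is a plausible, unconfirmed cause, and predicts membrane anchoring. To test it, hold microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through sucrose. A larger share of treated EDEM1 should pellet if the idea is right. Check solubility in 1% Triton X-100, since aggregates also pellet, and seek confirmation by N-terminal mass spectrometry.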